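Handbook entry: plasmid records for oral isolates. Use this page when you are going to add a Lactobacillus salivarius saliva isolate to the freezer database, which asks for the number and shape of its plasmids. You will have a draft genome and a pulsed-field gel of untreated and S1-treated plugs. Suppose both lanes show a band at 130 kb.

The matching bands do not prove linearity, and they can hide a similarly sized circle that leaves the well only after S1 opens it.

1. Design a unique probe for each candidate replicon, since one probe can miss unrelated plasmids.
2. Blot both lanes, including the wells, where circles can remain. If a signal moves from the well onto another plasmid's band after S1, count both.
3. Cut each plasmid once, far from any putative ends, so the outcomes differ clearly. Record one full-length fragment as circular and two shorter fragments as linear.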